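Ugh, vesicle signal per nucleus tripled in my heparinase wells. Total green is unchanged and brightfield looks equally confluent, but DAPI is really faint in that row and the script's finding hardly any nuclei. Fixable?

Yes, and probably from the images you already have. With total green and confluence unchanged, the tripling almost certainly comes from dividing by too few detected nuclei. A single faint row most likely got less DAPI or a shorter incubation, although a focus or exposure difference could do it too.

1. Overlay the script's nuclear masks on the raw DAPI images and turn up the display contrast. Sharp but dim nuclei suggest weak staining, while blurry ones suggest focus. Check the metadata for an exposure change as well.
2. If you can see the nuclei, rescue the segmentation. Subtract background, apply a Gaussian blur of 1 to 2 pixels, and replace any fixed cutoff with a per-image Otsu or adaptive threshold, followed by watershed and a size filter. StarDist or Cellpose often copes better if that still misses them. Run the revised pipeline on every group, and compare it with hand counts in three or so fields each, aiming for agreement within about 10%.
3. If the nuclei are barely above noise and you still have the fixed plate, restain with DAPI at 1 µg/mL in PBS for 10 minutes, wash twice and reimage. Hoechst 33342 is better for live or unpermeabilized cells. Avoid adding detergent, which can strip membrane dyes from the vesicles. Reimage the controls in the same session so that the green stays comparable. For a focus or exposure problem, reimaging alone should do.
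4. If the plate is gone and the nuclei can't be recovered, normalize background-subtracted green to cell-covered area from brightfield for all wells. That's a reasonable substitute at equal confluence.

Expect the corrected value to land near untreated, meaning no obvious heparinase effect in this run. If you were expecting a drop, confirm digestion by loss of 10E4 heparan sulfate staining before concluding that heparan sulfate doesn't matter. Next time, stain from one DAPI master mix and have the script flag wells with under half the plate's median nuclear count.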